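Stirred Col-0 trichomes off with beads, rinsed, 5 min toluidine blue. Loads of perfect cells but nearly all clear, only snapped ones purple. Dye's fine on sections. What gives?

Five minutes is too short for stirred trichomes. They take up dye slowly, probably because stirring leaves their surface intact, while snapped ones expose their walls. Your prep and dye are fine.

Mix 20 µL of suspension with 20 µL of 0.02% aqueous dye in a closed tube and leave for about an hour in the dark at room temperature. Rinse and view in water. Most should be pink-purple. Vortex some as a positive control, since those usually stain within 5 minutes.

If many stay pale, try two hours and check for pectin with ruthenium red. Only then try 70% ethanol for 30 minutes before staining, 0.1% Triton X-100 in the dye, or cracking cells under a coverslip.

If you're comparing mutants, stir them identically, use one time at which staining has levelled off in all lines, and count pale cells too. Faster staining could mean damage or a cuticle defect rather than more pectin.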